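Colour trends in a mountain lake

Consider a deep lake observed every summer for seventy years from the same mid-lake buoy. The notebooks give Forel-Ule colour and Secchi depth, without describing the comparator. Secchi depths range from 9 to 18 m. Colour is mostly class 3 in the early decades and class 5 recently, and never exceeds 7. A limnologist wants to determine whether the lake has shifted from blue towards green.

Rejecting this record for lacking high classes would discard usable evidence. Their absence matters in turbid, brownish water, where observers with only the Forel set (1-11) could not record Ule colours (12-21), and a later upgrade imitates browning. With at least 9 m of visibility and readings well short of 11, this lake never approached that ceiling. Either kit would have covered its colours.

Keep all seventy years. Calculate summer medians, apply a Mann-Kendall test allowing for ties and serial correlation, and report the result beside the transparency trend.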